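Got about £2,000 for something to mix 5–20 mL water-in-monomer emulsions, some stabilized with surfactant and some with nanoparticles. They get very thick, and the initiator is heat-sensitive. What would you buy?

I'd buy a digital overhead stirrer that holds its speed under load and reaches about 2,000 rpm. It keeps thick emulsions moving, adds very little heat, and works with both surfactants and particles. Around 20 to 40 N·cm of torque is ample at this scale. Look at the IKA Eurostar or Heidolph Hei-TORQUE ranges.

Subject to quotes, I'd split the money roughly like this:

- Allow £1,000 to £1,300 for the stirrer.
- Spend about £300 on a heavy stand, a vessel clamp and two small stainless or PTFE paddles.
- Put the remainder toward a basic syringe pump, since steady water addition makes batches much more repeatable.

Paddle fit matters more than brand. Choose flat-bottomed vessels and blades spanning about 70 to 80% of their width, with a narrower pair for 5 mL batches so the starting monomer still reaches the blade. Begin at 400 to 500 rpm, add water at 0.5 to 1 mL/min, then finish with two to five minutes at about 1,000 rpm. A cool water bath will hold the temperature steady.

The stirrer won't break up nanoparticle aggregates, so disperse those in the monomer first in a borrowed ultrasonic bath or with a probe, cool the mixture, and only then add the initiator.

The alternatives suit narrower needs:

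- A small rotor-stator is better for droplets of a few microns in pourable emulsions, but it heats small samples and tends to carve a cavity in stiff ones.
- A vortex mixer, at around £200, is handy for screening 5 mL batches in closed tubes, though it struggles once they thicken.
- A dual asymmetric centrifugal mixer, such as a SpeedMixer, handles small volumes of paste very well, but is normally well beyond your budget. It suits surfactant emulsions but may fail to form particle-stabilized ones that come together with shaking. That varies by formulation, so if a used one tempts you, test it against a hand-shaken tube first.

Before ordering the stirrer, check that the chuck grips your thin paddle shafts, and ask for a demonstration with your thickest formulation of each type at 5 mL.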